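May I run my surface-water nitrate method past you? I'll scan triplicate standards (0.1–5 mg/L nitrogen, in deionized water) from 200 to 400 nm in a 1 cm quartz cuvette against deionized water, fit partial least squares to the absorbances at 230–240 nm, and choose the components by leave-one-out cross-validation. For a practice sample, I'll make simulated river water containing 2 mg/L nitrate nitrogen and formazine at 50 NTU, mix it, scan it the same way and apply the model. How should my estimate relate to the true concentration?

I would expect your estimate to be well above the true 2 mg/L, quite possibly by severalfold, because the model will read light lost to the formazine as nitrate.

The question is whether 50 NTU is large beside the nitrate signal in your window. Nitrate absorbs most strongly near 200 nm, and 230–240 nm is far down the tail of that band. Your sample is about 0.14 mM nitrate, which should give roughly 0.1 absorbance at 230 nm and only around 0.01 at 240 nm. Formazine both scatters and absorbs ultraviolet light, and at 50 NTU in a 1 cm cell I would roughly expect a few tenths of an absorbance unit across the window. So the interference is at least comparable to the signal and probably larger, and a deionized water blank removes none of it.

Could partial least squares separate the two? It could if it had been trained on varying turbidity, but your standards contain only nitrate. The model will mainly learn that more absorbance means more nitrate, and a broad positive background will raise its prediction. Extra components might alter the bias unpredictably, but they would not be a dependable correction. Leave-one-out cross-validation will still look excellent, since every sample it tests is another clear standard.

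I would build the calibration from mixtures in which nitrate and formazine vary independently, spanning perhaps 0–100 NTU, and include longer wavelengths, such as 250–400 nm, where nitrate at these levels contributes almost nothing. Then I would validate on separately prepared turbid samples. Alternatively, you can remove the particles with a rinsed 0.2 µm filter before scanning. To see the size of the problem first, run 50 NTU formazine without nitrate through your present model. Whatever concentration it reports is approximately the error in your practice sample.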